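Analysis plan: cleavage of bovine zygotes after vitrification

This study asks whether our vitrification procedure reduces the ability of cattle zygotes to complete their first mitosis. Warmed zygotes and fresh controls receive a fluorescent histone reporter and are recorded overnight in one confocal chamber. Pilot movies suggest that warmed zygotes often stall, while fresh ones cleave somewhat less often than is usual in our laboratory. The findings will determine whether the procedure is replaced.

The primary comparison will use zygotes that are never filmed. Vitrification may reduce tolerance of imaging, in which case sharing a chamber would exaggerate or create a deficit in every run. That possibility is untested here, but the weak pilot controls suggest stress.

Within each batch, fresh and warmed zygotes will each be randomized to filming or the incubator, with injection, medium and timing matched. All four groups will be scored for cleavage at the same hour, with nuclear staining to exclude fragmentation.

We will calculate the fresh minus warmed proportion cleaved under each condition. The filmed deficit minus the unfilmed deficit estimates the part that depends on imaging. Its approximate standard error is √[Σp(1−p)/n], summed over the four groups, where p is the proportion cleaved and n is group size. Agreement among batches will be checked.

Only the unfilmed deficit will be attributed to vitrification alone. If its confidence interval excludes a meaningful loss while the filmed deficit remains, we will report an imaging-dependent failure. A wide interval will be treated as inconclusive.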